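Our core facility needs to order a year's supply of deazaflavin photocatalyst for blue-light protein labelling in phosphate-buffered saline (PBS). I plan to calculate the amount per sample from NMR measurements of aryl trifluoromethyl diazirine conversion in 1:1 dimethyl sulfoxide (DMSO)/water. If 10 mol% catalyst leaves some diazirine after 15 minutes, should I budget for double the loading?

Best answer: Your measurement contains half DMSO, while your users will work in buffer. At 10 mol%, one deazaflavin narrowly misses full diazirine conversion after 15 minutes in your mixture, yet gets there in about 5 in PBS, even with 2% DMSO from stocks. If that carries over to your compound, doubling would buy catalyst you don't need.

Measure conversion at 10 mol% in argon-sparged PBS after 1, 2, 5 and 15 minutes, against a dark control. Confirm the labelling on protein, and order for the loading that works in buffer.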